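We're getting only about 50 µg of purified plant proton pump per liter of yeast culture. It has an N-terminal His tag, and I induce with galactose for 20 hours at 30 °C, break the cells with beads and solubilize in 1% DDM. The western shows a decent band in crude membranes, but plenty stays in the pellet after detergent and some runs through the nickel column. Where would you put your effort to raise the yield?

I'd start with expression conditions, because pump that resists 1% DDM is often misfolded. First, though, spend an afternoon checking that detergent isn't simply limiting. Solubilize membranes at 2, 5 and 10 mg/mL protein in 1% DDM with 20% glycerol for an hour at 4 °C, spin at 100,000 g and blot equivalent amounts of supernatant and pellet.

- If extraction stays poor at every ratio, induce at 18 to 20 °C and sample at 12, 20 and 36 hours. Judge by extractable pump, since total signal includes aggregates.
- If dilution helps, keep at least 3 g of DDM per gram of membrane protein when you scale up.
- For the nickel losses, apply the flow-through to fresh resin. If it binds, use more resin and batch bind for two hours or overnight. If it doesn't, remove any EDTA, lower imidazole to 5 to 10 mM and use pH 7.5. Continued failure suggests aggregation or a buried tag, and a ten-histidine tag with a longer linker should help the latter.

Check bead breakage under the microscope too, aiming for at least 80%, because unbroken cells are a loss your membrane western won't reveal. If yield remains low, try LMNG or grow to higher density in rich medium before induction. Follow vanadate-sensitive ATPase activity in the purified material so that you know the extra protein is useful.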